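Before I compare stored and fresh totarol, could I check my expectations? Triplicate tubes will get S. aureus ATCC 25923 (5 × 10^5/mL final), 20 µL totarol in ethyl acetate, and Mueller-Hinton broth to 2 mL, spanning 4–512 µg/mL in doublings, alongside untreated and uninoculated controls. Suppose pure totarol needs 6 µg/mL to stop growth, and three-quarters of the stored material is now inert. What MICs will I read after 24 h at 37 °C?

A doubling series reports the first tested concentration that reaches the inhibitory threshold. Fresh totarol falls short of 6 µg/mL in the 4 µg/mL tube and exceeds it at 8. Stored material that is one-quarter active needs a nominal 24 µg/mL. Its 16 µg/mL tube supplies only 4 µg/mL of active compound, while its 32 µg/mL tube supplies 8.

The solvent could contribute some inhibition. Adding 20 µL to a final 2 mL gives 1% ethyl acetate, roughly 9 mg/mL or 0.1 M. Stopping S. aureus generally takes several percent, and some solvent will evaporate during incubation. To shift either reading, it would have to lower the totarol requirement by a third, from 6 to 4 µg/mL. Slightly slower growth would not suffice, because visible turbidity needs only about seven or eight doublings, roughly four hours of unimpeded growth out of the 24 available. A shift is therefore unlikely, and a tube containing 1% ethyl acetate alone would document that the solvent permits growth.

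Totarol is also poorly soluble in water, so the highest concentrations may precipitate and look cloudy. The deciding tubes, however, contain only 8 µg/mL of active compound, barely above the concentration taken to be effective. Haze at 256 or 512 µg/mL would not move those endpoints, and comparison with uninoculated tubes at the same concentration would keep it from being mistaken for growth.

The expected MICs are 8 µg/mL for fresh totarol and 32 µg/mL for stored material, with turbid untreated controls and clear uninoculated broth. The fourfold shift matches the loss of three-quarters of the activity, although doubling dilutions measure that loss only coarsely.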